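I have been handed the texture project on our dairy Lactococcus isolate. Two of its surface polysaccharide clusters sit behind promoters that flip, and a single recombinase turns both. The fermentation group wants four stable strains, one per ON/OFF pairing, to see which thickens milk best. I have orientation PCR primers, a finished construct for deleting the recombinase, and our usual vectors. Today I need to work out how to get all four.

A deletant keeps whatever orientations its ancestor had, so mine will mostly share the culture's commonest pairing. I therefore need just one. I will give it the recombinase on a replicating plasmid, which can erase the native bias, and grow it under selection until PCR shows both orientations well represented at each promoter. Then I will passage without antibiotic and type sensitive colonies, confirming that plasmid and gene are gone. Each will be frozen in its latest state. The support comes from one Bacteroides enzyme, so that intermediate PCR is my test of whether it works here.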